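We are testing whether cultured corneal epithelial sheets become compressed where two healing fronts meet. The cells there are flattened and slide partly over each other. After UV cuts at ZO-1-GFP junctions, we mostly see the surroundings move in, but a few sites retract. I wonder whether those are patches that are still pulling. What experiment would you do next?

Most people would reach for a myosin inhibitor, but that cannot show what the laser struck. Overlapping cells can place nuclei beneath junctions, and in fly amnioserosa, nuclear hits tend to accompany outward movement. That may not carry over to cornea, so test it first. Express histone-RFP, take stacks before and after firing, and compare cuts well clear of all nuclei with cuts directly above one. Judge nuclear damage blind to the response. Pursue your pulling patches only if sites still retract with nuclei unharmed, and avoid nuclei in all later measurements.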